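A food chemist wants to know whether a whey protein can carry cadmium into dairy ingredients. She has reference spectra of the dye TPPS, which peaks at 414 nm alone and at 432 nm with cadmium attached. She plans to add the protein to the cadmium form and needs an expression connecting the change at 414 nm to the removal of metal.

Suppose the protein removes cadmium from a concentration x of dye. If all that dye stays free, Beer's law gives ΔA = lx(εF − εC), where l is the path length and εF and εC are the 414 nm absorptivities of free and cadmium-bound dye.

However, protein can also bind metal-free TPPS. Let it capture a fraction f, with absorptivity εP. Then:

ΔA = lx[(1 − f)εF + fεP − εC].

Captured dye is red-shifted toward the cadmium band. Where εP approaches εC, the expression becomes:

ΔA ≈ lx(1 − f)(εF − εC).

A zero signal therefore has two explanations: no metal was removed, or nearly all the released dye was captured. Extra protein tends to increase f, so the solution is to drive f toward zero, which is what SDS does.

Accordingly, she should assay about 0.05 mg/mL protein in 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. Matching cadmium-free spectra with and without protein, both in SDS, will show that masking is suppressed. Detergent might also reduce x by unfolding the protein, so the answer remains qualitative.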